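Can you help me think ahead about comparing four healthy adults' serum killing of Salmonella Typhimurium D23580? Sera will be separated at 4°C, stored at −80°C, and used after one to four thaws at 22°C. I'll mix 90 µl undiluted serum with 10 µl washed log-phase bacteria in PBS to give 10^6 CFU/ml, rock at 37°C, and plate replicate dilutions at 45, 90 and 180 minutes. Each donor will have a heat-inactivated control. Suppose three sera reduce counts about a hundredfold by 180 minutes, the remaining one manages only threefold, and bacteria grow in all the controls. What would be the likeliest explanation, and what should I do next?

I picture a washed bacterium landing in 90% serum. Its long O-antigen keeps complement away from the membrane, so efficient killing depends on suitable antibody. Over the next minutes to hours it either accumulates lethal complexes or resumes dividing. Growth in every heated control tells me the cells survived the transfer, and that even the weak serum has heat-labile activity.

Could the extra thaws explain that weakness? They would have to remove enough complement to cost about 1.5 logs of killing. A few brief thaws of undiluted serum stored at −80°C usually cost little activity, and at 90% serum there is considerable reserve for this inoculum. I think that is unlikely, even if the weak sample was thawed most often.

Could the bacteria have changed while waiting in PBS? A long wait might alter their susceptibility, but a shared suspension wouldn't single out one donor.

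My likeliest explanation is a real donor difference, probably in antibody: either too little bactericidal antibody, or excess inhibitory antibody against O-antigen. A complement deficiency is less likely in a healthy adult. I'd repeat that serum alongside a good one, measuring haemolytic complement activity and anti-LPS IgG, IgM and IgA. Then I'd mix them. If a little heat-inactivated good serum restores killing, antibody was lacking. If the heated weak serum suppresses the good serum more than an equal volume of buffer does, it contains an inhibitor. If only antibody-depleted active serum rescues it and haemolytic activity is low, complement was limiting.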